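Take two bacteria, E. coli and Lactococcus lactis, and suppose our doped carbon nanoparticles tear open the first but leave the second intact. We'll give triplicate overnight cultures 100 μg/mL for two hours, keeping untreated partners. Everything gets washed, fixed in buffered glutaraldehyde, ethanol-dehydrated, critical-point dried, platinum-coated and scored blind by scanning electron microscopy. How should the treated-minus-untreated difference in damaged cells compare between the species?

We should see a clearly positive treated-minus-untreated difference in E. coli and a difference close to zero in L. lactis. Treated E. coli should include many more cells with holes, split envelopes or collapsed bodies than their untreated partners, while L. lactis should appear as intact ovoid cells, in pairs and short chains, with or without treatment. The size of the E. coli increase will depend on what fraction of cells the particles rupture in two hours.

We might wonder whether fixation and drying could produce the damage themselves, particularly since E. coli has a much thinner wall than L. lactis. Preparation can wrinkle or dent some cells, and the background may well differ between the species. However, each species is compared with its own untreated cultures, processed in the same way, so that background drops out in the subtraction. To erase the contrast, preparation would have to wreck nearly all the untreated E. coli, or break treated L. lactis while sparing its controls. Neither is likely with buffered glutaraldehyde and critical-point drying, which normally preserve the shapes of both organisms well. Glutaraldehyde also cross-links a torn envelope without closing it, so real ruptures will remain visible.

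With blind scoring to keep our expectations out of the counts, and triplicates to show the variation between cultures, we can attribute the extra damage in E. coli to the nanoparticles.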